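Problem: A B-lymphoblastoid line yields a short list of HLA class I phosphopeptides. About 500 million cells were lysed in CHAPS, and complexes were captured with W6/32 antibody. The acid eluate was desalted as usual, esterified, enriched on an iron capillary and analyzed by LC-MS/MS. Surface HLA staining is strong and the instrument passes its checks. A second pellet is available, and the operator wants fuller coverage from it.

Likely cause: If the desalting used C18, hydrophilic ligands may have gone to waste while detergent and polymers followed the remainder and dampened their ionization. Changing to a hydrophilic interaction (HILIC) tip tackles both faults.

Remedy:

1. Lyse the spare pellet with Benzonase (100 U/mL) and MgCl₂ (2 mM) so that DNA cannot obstruct the capillary. Watch for EDTA, which ties up magnesium. Immunopurify, spike in phosphopeptide standards and dry.
2. Build the tip from a glass fiber plug and 10 µL of polyhydroxyethyl aspartamide resin (12–20 µm, 200 Å). Spin at 350 × g.
3. Make solvent B, which is 90% acetonitrile with 20 mM ammonium formate at pH 3. Rinse successively with 0.5% formic acid, B, 200 mM ammonium formate and water, using 100 µL apiece. Finish with two passes of B.
4. Take up the peptides in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile. Load them and follow with 100 µL of B.
5. Release them with 100 µL of 50% acetonitrile/0.2% acetic acid, twice. Do not substitute unbuffered formic acid, because proteins will come off too.
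6. Run a little unenriched material. Let peptide signal, polymer ladders and β2-microglobulin guide how much you commit.
7. Evaporate that amount and redry twice from methanol. Under a fume hood, give it two treatments with 80 µL of anhydrous 3 M methanolic HCl, drying after each. Stop each at 15 minutes, as extra time mainly makes byproducts.
8. Redissolve in 50 µL of methanol/acetonitrile/0.01% acetic acid (1:1:1) and feed onto Fe-NTA at 0.5 µL/min.

Verification: Set +14.0157 Da on Asp, Glu and C-termini, and confirm that the standards return fully esterified. Support for this remedy is unreplicated, and C18 with trifluoroacetic acid may come closer. Splitting one eluate between the sorbents will show which suits your cells.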